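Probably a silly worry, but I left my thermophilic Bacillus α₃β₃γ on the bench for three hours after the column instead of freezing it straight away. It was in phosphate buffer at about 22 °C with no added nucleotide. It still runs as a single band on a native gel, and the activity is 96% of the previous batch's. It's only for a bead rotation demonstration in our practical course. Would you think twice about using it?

No, I'd happily use it. The thermophilic Bacillus complex is very stable at room temperature, even without added nucleotide, and is routinely handled that way. A single native band shows that it's intact, and 96% activity is within ordinary assay and batch variation.

If it isn't frozen yet, snap-freeze it in single-use aliquots and store them at −80 °C. Thaw one per session and keep it at room temperature while the students work.

Try one flow cell before the course, as you would with any batch, to find a dilution that gives well-separated beads. Include an ATP-regenerating system to limit ADP build-up, and tell the students that only a minority of beads rotate even with excellent enzyme.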